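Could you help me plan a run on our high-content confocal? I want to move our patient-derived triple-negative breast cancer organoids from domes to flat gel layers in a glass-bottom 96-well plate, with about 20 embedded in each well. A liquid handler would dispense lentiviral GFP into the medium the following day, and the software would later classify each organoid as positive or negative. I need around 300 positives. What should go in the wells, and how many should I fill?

The natural first attempt is to cast the layers from the same pure Matrigel you use for domes. Your software would find almost no positives, because the vector would still have to get through set Matrigel to reach the organoids.

Cast them from equal parts Matrigel and packed 0.5 wt% alginate microgels, and expect about nine in ten organoids to label. Combine the two at 4 °C, add the organoids, dispense, and warm to 37 °C for 5–10 minutes before adding medium. Keep to that ratio and alginate concentration. The next day, have the handler add vector and leave it overnight.

Use a few spare wells to titrate the dose, and leave some without vector to set the classifier's threshold. A positive call does not mean every cell is labeled, so segment cells too if you need uniform signal.

At a planning fraction of 0.8, each well supplies 16 positives, and 300/16 rounds up to 19. Fill 19 wells with the composite for your working dose, plus those controls.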